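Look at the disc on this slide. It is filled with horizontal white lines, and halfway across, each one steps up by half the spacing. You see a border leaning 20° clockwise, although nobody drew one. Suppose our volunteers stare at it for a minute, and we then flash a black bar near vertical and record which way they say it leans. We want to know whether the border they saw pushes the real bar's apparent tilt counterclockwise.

What belongs behind that bar? Most of you would choose gray of the same average luminance. Yet adaptation carries over less when the surroundings change, even surroundings nobody is judging, so gray can make real transfer vanish. Keep the white lines, take out their steps, and lay the bar on top. Then also run gray and short vertical dashes, holding average luminance constant. On every backdrop, measure apparent vertical with and without adaptation, and subtract. Expect a modest shift that is largest on the horizontal lines. Its size is poorly established, so make that comparison in each volunteer.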